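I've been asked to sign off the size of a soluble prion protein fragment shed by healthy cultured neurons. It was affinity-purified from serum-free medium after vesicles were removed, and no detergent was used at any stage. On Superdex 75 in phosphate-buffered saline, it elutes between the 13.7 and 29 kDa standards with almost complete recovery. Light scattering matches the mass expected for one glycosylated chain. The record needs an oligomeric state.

A hurried "size undetermined" would throw away a sound measurement. That caution belongs to detergent-treated aggregates in plain running buffer, which apparently lodge on the column until micelles dislodge them, while the micelles dominate scattering. Not every lab sees this, so I would test such a sample by sedimentation.

This fragment was handled entirely without detergent, so that cause is absent. I will interpolate its apparent mass from the standards' plot of log mass against elution volume, list the scattering mass beside it, and sign it off as a monomer.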